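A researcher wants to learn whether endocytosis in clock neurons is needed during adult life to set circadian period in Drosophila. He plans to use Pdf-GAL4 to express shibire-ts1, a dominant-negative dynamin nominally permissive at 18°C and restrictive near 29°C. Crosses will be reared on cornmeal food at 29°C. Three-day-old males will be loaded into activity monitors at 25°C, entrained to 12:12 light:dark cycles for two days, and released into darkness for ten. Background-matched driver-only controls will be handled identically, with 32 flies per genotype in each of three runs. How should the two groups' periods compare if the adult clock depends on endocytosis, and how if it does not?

The obvious expectation is that expressing flies will have an altered period if the adult clock needs endocytosis, and will match the roughly 24-hour controls if it does not.

That requires the neurons to have developed normally. Slight activity of the blocker during cool rearing might be tolerable, but these crosses are reared at 29°C, the restrictive temperature. Pdf-GAL4 is active in the small ventral lateral neurons from early larval life, so dynamin will be inhibited for days as they mature, potentially leaving lasting changes in their projections or signalling. Driver-only controls share the heat but not the block. Testing at 25°C then weakens the inhibition just when it is wanted.

The periods could therefore differ without any adult requirement, or match despite one, so this design cannot separate the hypotheses. He should rear at 18°C, then test adult siblings at 18°C and 29°C with matched controls, ideally adding tub-GAL80ts to suppress earlier expression. A period difference that appears only after adult warming, and reverses on cooling, would support an adult role.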